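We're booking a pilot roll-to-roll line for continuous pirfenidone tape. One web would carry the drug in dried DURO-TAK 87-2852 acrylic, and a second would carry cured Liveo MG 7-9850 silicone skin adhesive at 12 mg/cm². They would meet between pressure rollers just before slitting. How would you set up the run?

Merging two finished webs is standard practice, but with this formulation it gives tape whose silicone stays behind on peeling. Replace the second web with a coating pass, which works at pilot scale. Dry the acrylic to under 1% residual solvent so the silicone cures well. Meter freshly mixed liquid silicone onto it at 15–20 mg/cm², and set the line for 20 minutes at 80 °C. Keep the whole width above 10 mg/cm², since lighter coats still detach. Peel start-up strips from a glove, and run the full roll when they leave no residue.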